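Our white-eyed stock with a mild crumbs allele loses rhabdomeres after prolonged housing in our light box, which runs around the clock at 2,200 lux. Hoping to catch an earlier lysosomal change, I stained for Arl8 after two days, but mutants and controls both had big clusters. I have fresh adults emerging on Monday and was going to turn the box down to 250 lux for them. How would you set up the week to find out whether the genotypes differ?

Leave the box at 2,200 lux and put it on a timer for 12 hours on and 12 off. Continuous bright light makes control compartments cluster, which hides the difference. Dimming risks hiding it again, because the mutant's change requires light. That risk is an inference, but even normal control organization is dependable only with bright days. With dark nights, your mild allele should stay intact for ten days.

On Monday, confirm 2,100–2,500 lux at every vial position and seal any light leaks. Load both genotypes at 25°C on carotenoid-containing food, along with siblings in a lightproof container.

On Saturday, dissect everything about six hours into the light period. Cycled controls should have Arl8 rows along the rhabdomere bases. If big clusters persist, look for excess exposure or stray light at night. Check mutant rhabdomeres with phalloidin, since these settings come from one laboratory and your lamps may differ.

Then divide spot size and intensity by the control means, counting each fly once. Expect increases in cycled mutants but none in their dark-kept siblings.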